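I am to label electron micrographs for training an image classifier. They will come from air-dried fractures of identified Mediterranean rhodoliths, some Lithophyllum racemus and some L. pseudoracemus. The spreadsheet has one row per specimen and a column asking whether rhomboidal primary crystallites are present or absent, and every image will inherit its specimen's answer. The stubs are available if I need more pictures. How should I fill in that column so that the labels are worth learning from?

One answer per specimen won't describe all its images. In these two species, a single thallus shows regular, packed rhomboidal plates in the hypothallus, its basal tissue, and irregular rhomboids or granules in the perithallus above. The surface epithallus often shows irregular grains or rods. I could mark a specimen "absent" when it has the plates, or attach "present" to a picture showing only granules. So what I need most is a tissue name and a score for each image, kept apart from the specimen's answer.

Labs differ in what they find here, so I'll begin by checking our stubs. On a few specimens I'll photograph the walls between neighbouring filaments in all three tissues, keeping to one fracture and one magnification. I'll hide the tissue names, score the pictures, and then count how often each tissue gives clear rhomboids.

For the labelling itself, I'll work in this order.

1. I'll find the outer crystallites, which lie parallel to the cell membrane. The radial rods further in belong to another layer.
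2. I'll judge only face-on views, since a plate seen from its edge resembles a rod.
3. For the specimen's answer, I'll start with the customary walls, in the epithallus and the meristem just under it. Clear rhomboids there mean "present".
4. If those are unclear, I'll try the hypothallus, although it isn't established that this improves classification. I'll look first for secondary hypothallus, the prostrate cells covering an old reproductive chamber, where the plates are about 0.3–0.4 µm wide. The original basal layer is my second choice.
5. If the fracture exposes neither, I'll note that the shape was unclear in the tissues available.

Any comparison between specimens will use matching tissues. I'll add the tissue and image-score columns before I label anything.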